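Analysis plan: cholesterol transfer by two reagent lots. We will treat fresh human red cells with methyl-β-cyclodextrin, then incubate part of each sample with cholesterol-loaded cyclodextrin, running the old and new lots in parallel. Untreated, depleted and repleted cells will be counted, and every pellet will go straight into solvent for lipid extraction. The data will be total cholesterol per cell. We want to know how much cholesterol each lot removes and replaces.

The bulk cholesterol assay will be the endpoint. It can mislead when used to declare red cells mechanically recovered, because add-back can restore content while cholesterol-enriched rim domains stay missing and filterability stays poor. Here, every pellet is extracted and the question concerns only the amount transferred, which the assay measures directly.

For each donor, we will calculate removal as untreated minus depleted content, and replacement as repleted minus depleted content. We will express both as percentages of untreated content and compare the lots on those values.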